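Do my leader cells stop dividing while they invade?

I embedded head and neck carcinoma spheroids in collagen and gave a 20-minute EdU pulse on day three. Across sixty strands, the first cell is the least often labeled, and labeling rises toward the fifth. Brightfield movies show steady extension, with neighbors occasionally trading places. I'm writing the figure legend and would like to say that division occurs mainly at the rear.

Your cells trade places, so they may divide ahead of where they replicated. If G2 cells preferentially advance, leaders can divide most despite labeling least. Add cyclin B1 and phospho-histone H3 stains. At each rank, count cells with cytoplasmic cyclin B1 but no phospho-histone H3, and divide by the EdU-positive count. This G2/S ratio rising toward the tip suggests forward drift. Findings differ among labs, so check by measuring divisions per cell-hour at each rank in movies. Until then, write only that DNA synthesis is concentrated at the rear.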